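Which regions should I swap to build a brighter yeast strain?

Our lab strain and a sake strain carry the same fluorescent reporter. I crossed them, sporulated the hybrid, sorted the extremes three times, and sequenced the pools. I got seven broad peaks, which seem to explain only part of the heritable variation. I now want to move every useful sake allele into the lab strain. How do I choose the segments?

Best answer: Improve the map before choosing. Your peaks describe the net effects of long blocks left by one meiosis. A favorable block may include dimming alleles, and a flat region may hide a useful allele beside a harmful one. Three sorts strengthened the net signals but did little to uncover such pairs. Extra meioses matter most here.

1. Sporulate the hybrid again. Isolate spores, let them mate at random, and sporulate the resulting diploids. Repeat that mating and sporulation once more. Use large populations without selection, or useful alleles could be lost with their neighbors.
2. Gather more than a million haploids of one mating type, for instance with a fluorescent mating-type marker.
3. Take about 100,000 cells each from the top and bottom 5% of size-corrected fluorescence.
4. If time allows, do two more sorts of each pool in its own direction, each after about 20 hours of growth. Never give up a meiosis to fit these in.
5. Sequence the pools and a control pair sampled before and after a fluorescence-blind sort.
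6. For each variant's allele-by-pool table, compute G = 2Σ O ln(O/E), where O is the read count and E is row total times column total divided by grand total. Make G positive where the sake allele is commoner in the bright pool, and negative otherwise.
7. Apply tricube smoothing over about 40 kb and find local maxima and minima. Set a threshold where control peaks divided by experimental peaks gives an acceptable false discovery rate.
8. Confirm that an independent replicate matches your peaks better than it matches permuted positions.

Choose segments under reproducible positive peaks, avoid adjacent negative ones, and measure each swap.

Support for cancellation is indirect, and not every lab sees a gain. Before building strains, analyze your old data the same way and check whether peaks have split or new ones have appeared.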